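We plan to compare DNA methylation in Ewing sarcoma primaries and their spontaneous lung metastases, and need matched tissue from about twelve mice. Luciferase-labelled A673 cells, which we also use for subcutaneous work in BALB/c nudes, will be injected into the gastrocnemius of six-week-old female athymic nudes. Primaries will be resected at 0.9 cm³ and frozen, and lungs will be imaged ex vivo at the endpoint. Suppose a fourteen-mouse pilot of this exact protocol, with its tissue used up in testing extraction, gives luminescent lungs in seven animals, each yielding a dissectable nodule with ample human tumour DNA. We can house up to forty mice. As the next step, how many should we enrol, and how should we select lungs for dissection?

Your pilot gave usable metastases in seven of fourteen mice, under exactly the protocol you intend to repeat. Its tissue is gone, so all twelve pairs must come from the new cohort.

Consider first whether the resection size needs moving. Removing primaries much earlier would allow less time for seeding, while waiting much longer would burden the animals and could lose them before lung nodules grow. At 0.9 cm³, you already have a workable yield. Nude mice retain natural killer cells, which can restrict metastasis, but the pilot answers that concern too. Changing strain would discard your only direct estimate.

Could the imaging mislead you? Light can come from deposits too small to dissect, and small nodules can be mostly mouse tissue. Yet all seven luminescent lungs supplied a nodule with ample human tumour DNA. Dark lungs might conceal deposits that have silenced luciferase, but nothing here suggests that this is common enough to justify dissecting them all.

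That leaves the number. At a true success rate of one half, twenty-four mice give twelve pairs on average, but fall short about four times in ten. Thirty reach the target about nine times in ten, and thirty-two about nineteen times in twenty. Beyond that, each extra animal buys progressively less. Forty would protect better against an optimistic pilot, but would be expected to produce twenty pairs when you need only about twelve, and every additional mouse undergoes tumour growth and surgery.

Enrol thirty-two, keep the protocol unchanged, and select lungs by ex vivo luminescence as in the pilot, dissecting the nodule from each positive animal and pairing it with its frozen primary. Keep the interval between luciferin and imaging consistent, so that fading signal does not cost you a pair. Allowing for the uncertainty of a small pilot, I would put your chance of at least twelve pairs at roughly four in five.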